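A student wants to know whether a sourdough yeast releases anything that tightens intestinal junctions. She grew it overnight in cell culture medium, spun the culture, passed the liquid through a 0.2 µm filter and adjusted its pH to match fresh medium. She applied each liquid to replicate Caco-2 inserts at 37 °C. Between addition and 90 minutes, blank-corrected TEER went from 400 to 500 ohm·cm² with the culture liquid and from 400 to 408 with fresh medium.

Divide the treated monolayers' fold change in TEER by the controls' fold change. This follows from how the readings arise. Each final value is the starting resistance multiplied by ordinary drift and by any treatment effect. Dividing by the starting value removes differences between inserts, and dividing by the control ratio removes drift:

Effect = (treated final / treated initial) / (control final / control initial).

Here that gives (500/400) / (408/400), or about 1.23.

This reasoning breaks down when live yeast rest on the monolayer. They elevate resistance nonspecifically for approximately six hours, perhaps by piling up, and tracer flux is then needed to reveal what the junctions are doing. Her liquid, however, went through a 0.2 µm filter, which removes yeast cells. With pH and temperature also matched, TEER can be interpreted in the normal way.

She should calculate the fold change for each insert, repeat with independent cultures and report the effect with a confidence interval. A reproducible gain of about 23% over control supports tightening by the conditioned medium.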